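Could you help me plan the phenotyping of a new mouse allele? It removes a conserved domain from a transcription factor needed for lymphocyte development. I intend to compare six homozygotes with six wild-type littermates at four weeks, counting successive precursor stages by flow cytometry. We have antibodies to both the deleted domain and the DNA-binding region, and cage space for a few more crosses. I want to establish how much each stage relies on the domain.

Find out how much mutant protein your homozygotes make before fixing the cohort. If they overexpress, your comparison changes domain and dose together, and even a strong defect may understate the domain's role.

This happens with Pax5. Homozygous deletions removing CRD1 give roughly two to three times the normal protein in mouse pro-B cells. Replacing one allele with a null lowers it toward normal and makes the developmental defect worse. Partial compensation by the excess is the likely explanation. It isn't established for other factors, so proceed as follows.

1. Stain Δ/Δ and +/+ cells from several littermates in one session, using the DNA-binding-region antibody, since the other cannot see your mutant. Compare matching stages, subtract the signal of non-expressing cells, and normalise to +/+. This tells you whether dose differs, though not why or whether any excess helps.
2. If the levels match, run your original design. If protein is about doubled or higher, obtain a null line. Because you want the size of the defect, do so for a smaller rise as well.
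3. Cross Δ/+ with +/−. Expect a quarter each of Δ/−, +/−, Δ/+ and +/+. Intercross Δ/+ in parallel to obtain age-matched Δ/Δ mice.
4. Repeat the protein measurement in Δ/−, Δ/Δ, +/− and +/+, so that you know what dose each actually has.
5. Count precursors in these four genotypes side by side. Choose gating markers that survive the mutation. The severest Pax5 mutants, for example, largely lack CD19.

Don't treat Δ/− as the single true answer. One copy could be insufficient when the gene first turns on, even if the cells that survive contain plenty. Your +/− mice reveal what losing a normal copy does, but a weakened allele might be more sensitive.

If you need both doses, present each with its protein level. Make your firm claims where they agree, and call the differences dose-dependent.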